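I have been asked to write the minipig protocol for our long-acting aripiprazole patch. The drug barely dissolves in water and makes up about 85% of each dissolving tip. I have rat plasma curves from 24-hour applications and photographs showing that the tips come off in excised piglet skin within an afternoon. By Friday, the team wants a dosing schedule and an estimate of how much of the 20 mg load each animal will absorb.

I could keep 24 hours and trim the rat estimate for tougher skin, but that assumes the tips stay behind. Our piglet skin was soaked in buffer, and rat skin is thin. A living minipig may need days to hydrate tips like ours. If I peel the patch off first, the dose goes with it, and my estimate could be over twenty times too high.

So I need a live pilot with our final patch and dressing, worn for 24, 48 and 72 hours. I will check used patches under the microscope and assay them along with dressings and wipes. I should also image insertion, since shallow penetration leaves tips attached too. Blood draws will fall just before removal, closely afterward, daily for a week and then weekly.

I will pick the shortest tolerated wear that gives bare backings, a plateau in residual drug and lasting exposure. Absorption will come from dose-normalized plasma curve area, patch divided by intravenous. With so little precedent, Friday's answer is that the assay must cover everything from almost no delivery to over half the load.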